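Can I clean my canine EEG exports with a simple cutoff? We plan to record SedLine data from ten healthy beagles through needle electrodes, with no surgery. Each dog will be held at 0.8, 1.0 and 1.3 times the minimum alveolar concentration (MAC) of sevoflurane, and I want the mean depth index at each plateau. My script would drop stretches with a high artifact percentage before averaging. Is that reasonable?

Go ahead and use your cutoff. At those concentrations it should cost you almost no data.

Filtering on artifact percentage becomes a problem when anesthesia is deep enough to suppress the EEG heavily. SedLine can then label a dog's nearly flat trace as artifact even though muscle activity is low. At around 2.5 MAC of sevoflurane, artifact can average roughly half, with wide scatter, and an automatic filter can delete the deepest periods. For that kind of recording, you would decide what to keep from the raw trace, suppression ratio and muscle activity together.

Your highest plateau, however, is 1.3 MAC. Between 0.75 and 1.5 MAC of sevoflurane, suppression in dogs like yours is mild and artifact averages under 1%. All three of your plateaus fall inside that range.

Choose the threshold before recording, apply it equally to every dog, and note how much time it removes from each plateau. Drop any stretch with a confirmed electrode fault as usual, and then average the depth index over what remains.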